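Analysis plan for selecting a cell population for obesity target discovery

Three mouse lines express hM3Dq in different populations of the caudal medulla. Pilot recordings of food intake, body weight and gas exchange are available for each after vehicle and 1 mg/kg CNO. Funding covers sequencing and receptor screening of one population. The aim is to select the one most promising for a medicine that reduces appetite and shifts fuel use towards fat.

Populations will not be ranked on the pilot responses. Strong activation can induce a torpor-like state that deepens the falls in intake and respiratory exchange ratio (RER), so that ranking could commit the budget to whichever cells best suppress metabolism.

Each line will first receive vehicle and CNO at 0.03, 0.1, 0.3 and 1 mg/kg. Body temperature will be taken at baseline, 2 hours and 24 hours. Expenditure in kcal/h will be calculated as (3.941 × VO2 + 1.106 × VCO2)/1000, with gases in ml/h, and examined hourly to catch transient drops.

A line's working dose will be the lowest that reduces intake while sparing both temperature and expenditure. Evidence for 0.03 mg/kg is limited to one population, so doses will be set independently for each line.

Selection will rest on vehicle-adjusted intake and RER at the working dose, with higher doses tabulated separately. A line with no such dose will be recorded as reducing feeding and metabolism together, and will not advance as an appetite-specific candidate.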